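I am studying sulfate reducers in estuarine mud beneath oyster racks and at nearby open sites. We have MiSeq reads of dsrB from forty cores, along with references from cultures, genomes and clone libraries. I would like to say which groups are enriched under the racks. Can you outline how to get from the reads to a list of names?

A dsrB sequence records the ancestry of the gene, which sometimes differs from that of its host. Some Firmicutes, for example, acquired theirs from distant sulfate reducers. With host lineages alone, similar references can divide a classifier's votes between phyla, stranding OTUs at Bacteria.

Give each reference copy its published gene clade, using a protein tree for unlabeled ones and marking unclear cases unassigned. Keep the clones that fall within clades and pad their lineages. Then put the clade before every rank, from `CladeX_Bacteria` down to `CladeX_Genus`, so that votes can converge despite an uncertain host.

Use OptiClust at 97% as a starting point, since greedy clustering may lump variants that differ between sites. Classify the representatives at an initial bootstrap cutoff of 50, and list enriched OTUs by clade and deepest supported taxon.

The benefit for dsrB needs checking and should be small where the two trees agree. Compare prefixed and plain versions of your database, and estimate errors from withheld references.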